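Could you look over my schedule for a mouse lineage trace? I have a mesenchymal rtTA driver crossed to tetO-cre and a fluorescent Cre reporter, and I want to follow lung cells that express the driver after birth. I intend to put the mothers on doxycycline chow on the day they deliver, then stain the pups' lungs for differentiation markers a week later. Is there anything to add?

Your drug goes into the mother's food, but the animals you want to label are only drinking milk. That probably supplies too little doxycycline, so the lineage could appear to contribute less than it does.

Add a direct dose. At P0, weigh every pup and inject doxycycline once intraperitoneally at 100 mg/kg. With 10 mg/mL in sterile saline, that is 10 µL per gram. Use a needle of 30 gauge or finer and check for leaks. Feed the mother ordinary chow until delivery and 625 mg/kg doxycycline chow from P0 to P7. The label will reflect driver expression over that whole week. Injecting her instead would still rely on milk.

In the first litter, score the fraction of driver-expressing cells that carry the reporter, separately from your differentiation markers. Undosed pups of the same genotype should show only rare labeling. If coverage is low, review your technique before trying repeat injections.

Evidence for the advantage is qualitative, and maternal dosing may suffice for some drivers, so compare both routes in a pilot.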